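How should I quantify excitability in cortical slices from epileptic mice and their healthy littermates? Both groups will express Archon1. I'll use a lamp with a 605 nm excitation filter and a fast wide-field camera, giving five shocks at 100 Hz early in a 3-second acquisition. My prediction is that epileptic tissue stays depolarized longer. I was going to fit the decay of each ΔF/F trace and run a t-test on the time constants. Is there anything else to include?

Fitting the raw traces could make recovery look too fast, and could produce a group difference that has nothing to do with epilepsy. The fit would capture the voltage decay together with any fall in baseline. For Archon1 in mouse cortical slices, that fall reaches 4 to 5% in 3 seconds on at least one comparable rig, while a typical burst response is only around 2%. Don't assume it is negligible because the indicator holds up in isolated cells under a laser.

You also can't assume it cancels between groups. Bleaching, fading autofluorescence and lamp drift are all possible contributors, and the cause hasn't been pinned down. Fortunately, you can measure the fall without knowing its cause.

First, in every slice, acquire two extra 3-second traces with the stimulator off, leaving the field and lamp untouched. Watch a field electrode and repeat any that contain a spontaneous discharge.

Second, tabulate the opening brightness of the first extra trace, along with its absolute and percentage decline. Show these by group.

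Third, put each trace in ΔF/F using its own initial frames, and subtract that first extra trace from the evoked one. This costs some additional light exposure. It is a workable correction, though nobody has established that it beats subtracting a fitted exponential.

Fourth, treat the second extra trace as if it were evoked, with the same subtraction and smoothing. Its departure from zero tells you roughly how large a tail the processing can create.

Finally, compare that departure with the corrected tail over the interval you intend to fit, and with the gap between the groups' tails. A small, slow depolarization can still hide in a trace that looks flat.

Where the tails and the gap are far larger than the departure, fit the corrected decays and run your test with the mouse as the unit. Where they aren't, base the claim of prolonged depolarization on electrical recordings.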